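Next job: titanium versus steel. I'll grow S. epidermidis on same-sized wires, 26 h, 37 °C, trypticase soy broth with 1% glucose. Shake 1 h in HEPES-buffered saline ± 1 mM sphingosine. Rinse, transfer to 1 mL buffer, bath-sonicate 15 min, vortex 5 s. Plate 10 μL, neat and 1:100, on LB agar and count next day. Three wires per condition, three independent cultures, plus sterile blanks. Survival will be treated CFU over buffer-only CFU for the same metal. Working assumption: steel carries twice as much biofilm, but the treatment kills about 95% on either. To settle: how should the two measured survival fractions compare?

To become a colony, a cell must stay attached through shaking and rinsing, come off during sonication and remain viable on the plate. Each metal has its own buffer control, so starting biomass and any proportional losses shared by treated and control wires divide out. Cells shed specifically by sphingosine would count as killed, so strictly you are measuring viable cells remaining on the wire.

Sonication could finish off cells injured by sphingosine, and the buffer control would not correct for that. However, staphylococci have thick walls and tolerate an ordinary sonic bath well, provided it does not get hot. Even losing a fifth of the treated survivors would only move 5% survival to 4%. To create a twofold gap between metals, the bath would have to kill an extra half of the survivors on just one, which is unlikely.

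Sphingosine could also travel with the wire and keep acting. If roughly 10 μL carried over, it would give 10 μM in the recovery tube without any rinse. Your rinse cuts that much further, and plating dilutes it again. Some will remain bound to biofilm, but it is unlikely to add much to an hour at 1 mM.

On your assumption, the two survival fractions should be about equal, at roughly 0.05 each. For illustration, titanium might fall from 1,000,000 to 50,000 CFU and steel from 2,000,000 to 100,000. Steel would have twice as many survivors but the same surviving fraction.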